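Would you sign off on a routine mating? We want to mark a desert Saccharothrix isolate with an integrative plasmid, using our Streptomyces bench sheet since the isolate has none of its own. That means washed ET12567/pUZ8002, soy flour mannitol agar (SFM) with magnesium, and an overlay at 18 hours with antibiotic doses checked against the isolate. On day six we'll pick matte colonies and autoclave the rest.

The procedure is routine, but the organism isn't the one it was written for. A bench sheet quietly records what suited earlier strains, including when their colonies appear and how they look, and none of that need hold for a stranger.

Yours assumes a suitable agar, above all. Even a Streptomyces can grow on SFM without yielding one exconjugant, while yielding well on casein starch agar. With the cause unknown, I can't say whether Saccharothrix will do likewise. If it does, you would mistake a bad pairing for an intractable isolate, and your picking rule might discard any successes.

I'd amend the sheet before starting. Test whether the medium matters by dividing each mixture between SFM and casein starch agar: 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7. Give both 10 mM MgCl₂. Include S17-1, a methylating donor that can outperform yours more than tenfold in Streptomyces. Postpone the autoclave until at least day ten, and move shiny, nonsporulating colonies to selective agar without added magnesium or calcium, then check them for integration by PCR.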